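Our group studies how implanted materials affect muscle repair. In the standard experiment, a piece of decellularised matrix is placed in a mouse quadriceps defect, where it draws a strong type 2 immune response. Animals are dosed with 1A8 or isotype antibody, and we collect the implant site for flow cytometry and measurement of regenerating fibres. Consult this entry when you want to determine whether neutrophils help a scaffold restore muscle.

Poorer repair with fewer neutrophils does not settle the question. These scaffolds also attract eosinophils, which can express Ly6G and be depleted during 1A8 treatment. That behaviour is known from inflamed lung and is less certain at implants, so check it for each material.

1. Test implant-site eosinophils for Ly6G in animals that have had no 1A8. Run a fluorescence-minus-one control so that weak staining is visible. Cells from unoperated mice may differ.

2. Build both granulocyte gates from other markers. Bound 1A8 makes surviving neutrophils look negative, and excluding Ly6G-positive events hides susceptible eosinophils. Select eosinophils by CD11b, Siglec-F and high side scatter, and seek neutrophils among the remaining CD11b-positive, Ly6C-intermediate cells. Inspect cytospins of sorted cells, since markers vary with tissue.

3. Record total eosinophils, neutrophils and CD4 T cells per implant site. Never skip this step, because it determines whether two groups are enough. Percentages shift whenever one population disappears, so use counting beads and calculate percent loss as 100 × (1 − treated count / isotype count).

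4. When eosinophils are reduced, schedule an anti-CCR3 group and its own isotype group. This shows what losing eosinophils does by itself. Confirm that neutrophils remain and that eosinophil depletion equals or exceeds that with 1A8, since a weaker depletion could miss their effect.

5. Read all groups together. Impaired repair under 1A8 points to neutrophils if eosinophils were retained or anti-CCR3 left repair intact. Impairment under both antibodies could reflect eosinophils alone, so test 1A8 in an eosinophil-deficient strain. If neither impairs repair, neither cell appears essential at the depletion reached, and CD4 T cells and IL-13 are the next candidates.

6. Until this work is complete, record any difference as an anti-Ly6G effect potentially involving both granulocytes. Avoid stating that the antibody killed eosinophils, because reduced recruitment after neutrophil loss could produce the same counts.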